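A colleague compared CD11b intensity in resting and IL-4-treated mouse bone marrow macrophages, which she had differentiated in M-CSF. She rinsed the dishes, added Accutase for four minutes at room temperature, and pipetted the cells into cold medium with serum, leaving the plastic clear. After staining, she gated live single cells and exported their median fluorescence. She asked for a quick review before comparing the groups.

Harvest-related CD11b loss is a concern when tightly attached macrophages, typically grown in GM-CSF, are given a longer, warm digestion to force them off. Her M-CSF cells came away within four minutes at room temperature, so that exposure never occurred. This is the normal harvest for such cultures, and the cleared dishes show that scraping would have added nothing. She should go ahead with the comparison, pairing resting and treated medians from each mouse, and state the detachment time and temperature in her methods.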